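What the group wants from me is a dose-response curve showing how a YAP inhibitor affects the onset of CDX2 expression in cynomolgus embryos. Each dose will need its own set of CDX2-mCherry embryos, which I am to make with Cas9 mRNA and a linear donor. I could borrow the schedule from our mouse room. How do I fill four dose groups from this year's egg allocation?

Above all, I need to inject at the zygote stage. The mouse room waits for two cells because that works better in mice, but in cynomolgus embryos the wait gives a much smaller share of positives, and four cells is worse again. My dose groups would go short. I also want CasRx knockdown of POLQ, which is worth roughly 25 more percentage points. I'll book the rig for six hours after sperm injection, confirm two pronuclei, and give every group the same editing mix, including CasRx mRNA and four POLQ guides.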